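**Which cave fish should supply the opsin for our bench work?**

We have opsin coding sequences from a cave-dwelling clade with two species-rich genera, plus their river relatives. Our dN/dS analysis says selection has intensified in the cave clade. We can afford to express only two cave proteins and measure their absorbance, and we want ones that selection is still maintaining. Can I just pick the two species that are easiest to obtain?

**Best answer:** First find out whether intensification holds for both genera. A clade-wide RELAX fit estimates one K, so one genus can produce a significant K > 1 even though the other, also living in caves, is relaxed. Your convenient species could belong to the relaxed one.

Run each genus, with its internal branches, against the same explicitly specified river reference, leaving the other genus unlabelled. Correct for two tests and compare the directions of K. If they conflict, choose intact copies from the genus with supported intensification, and restrict your claim to that genus.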